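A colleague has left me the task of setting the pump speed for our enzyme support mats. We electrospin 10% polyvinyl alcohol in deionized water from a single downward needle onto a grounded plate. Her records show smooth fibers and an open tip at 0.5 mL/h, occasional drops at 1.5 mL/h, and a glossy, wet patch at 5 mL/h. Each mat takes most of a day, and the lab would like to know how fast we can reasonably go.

I should first decide whether the wet patch marks a real ceiling. Poor spinning at moderate flow can mislead with ethyl cellulose in aqueous ethanol. That solution dries and clogs at the tip when fed slowly, yet can jet steadily at 100–150 mL/h, possibly landing as fibers because losing ethanol precipitates the polymer in flight.

Our only solvent is water. It evaporates comparatively slowly, and there is no volatile component whose departure leaves the polymer in a nonsolvent. The jet has to dry to make fibers, so extra flow will just make the deposit wetter. The ordinary low-rate search is the right one.

I will proceed in five steps.

1. I will keep her voltage, gap, and solution unchanged, check the ground connection, and record temperature and humidity, since both affect drying.
2. I will run 0.5, 0.7, 0.9, 1.1, and 1.3 mL/h, letting the cone settle after each change. Once drops or damp spots persist, I will stop increasing the flow.
3. I will collect on preweighed foil for an hour at each usable setting, then vacuum-dry and weigh it. Dividing the dry mass by the polymer delivered gives the yield. The amount delivered is feed rate times collection time times grams of polymer per milliliter.
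4. I will examine each sample by electron microscopy for beads, flattened strands, and merged crossings, because a mat can look dry while its fibers have fused.
5. I will repeat the fastest clean setting on another day for a full-length run. If it drips, I will go down one step.

I expect to end up at or somewhat above her 0.5 mL/h, with a modest saving in time. If the lab needs much more than that, I will propose running additional needles.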